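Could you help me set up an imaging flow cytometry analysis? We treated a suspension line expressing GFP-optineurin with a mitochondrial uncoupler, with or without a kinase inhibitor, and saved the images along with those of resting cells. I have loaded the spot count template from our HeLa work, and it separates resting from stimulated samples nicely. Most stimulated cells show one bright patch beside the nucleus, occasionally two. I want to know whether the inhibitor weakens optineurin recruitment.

Replace the spot count with intensity and area. A patch holding less optineurin still counts as one spot, so your template can separate the controls yet miss partial inhibition.

Build a mask that retains whole patches. For each cell, sum their area, then divide mean GFP intensity inside the mask by the mean in the remaining cytoplasm. Cells without patches have zero area and no ratio, so report their frequency. Compare treatments across independent runs. Smaller, dimmer patches support weaker recruitment, provided viability and mitochondrial clustering are unchanged.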